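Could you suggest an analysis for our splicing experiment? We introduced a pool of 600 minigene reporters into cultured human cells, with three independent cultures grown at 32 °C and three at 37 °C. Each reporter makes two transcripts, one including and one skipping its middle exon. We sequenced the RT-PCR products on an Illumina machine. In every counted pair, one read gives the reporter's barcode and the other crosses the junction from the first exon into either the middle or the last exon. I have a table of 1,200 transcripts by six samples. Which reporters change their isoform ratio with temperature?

Most people would start by loading those counts straight into edgeR and testing usage, and that is right for your data.

Ordinary RNA-seq needs more care, because a fragment may fit several isoforms and the uncertain allocation inflates variance. There you would divide by each transcript's quantification overdispersion for edgeR, limma or DEXSeq, keep raw estimates for satuRn because division worsens its ordering, and expect little improvement from DRIMSeq. Your barcode identifies the reporter and your junction identifies the product. Nothing has been allocated by estimation, so leave the counts undivided.

1. Update to edgeR 4.6 and limma 3.64 or beyond, so that you get the rewritten diffSplice. Skip diffSpliceDGE. With triplicates, satuRn could easily return nothing despite real changes.
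2. Make a DGEList from your table, adding a Reporter annotation column to serve as the gene identifier. Define `design <- model.matrix(~ temperature)`, with temperature as a factor and 37 °C as the reference.
3. Remove sparse rows using filterByExpr, then call normLibSizes. A reporter is testable only if both products survive.
4. Fit with `fit <- glmQLFit(y, design)`. Your cultures are independent, so you would need voomLmFit only for sample weights, and its transcript tests can run a little liberal.
5. Call `ds <- diffSplice(fit, coef = 2, geneid = "Reporter")`. This asks whether the included and skipped products have different log-fold-changes.
6. List reporters with `topSplice(ds, test = "F", number = Inf)`, and use the t-test table to see which product gains. With just two isoforms, Simes P-values will tell much the same story.

The package comparisons were not made on reporter pools, and results differ between labs, so inspect your own fit. You want a smooth plot of biological variation against abundance, and a P-value histogram that is level apart from a spike near zero.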